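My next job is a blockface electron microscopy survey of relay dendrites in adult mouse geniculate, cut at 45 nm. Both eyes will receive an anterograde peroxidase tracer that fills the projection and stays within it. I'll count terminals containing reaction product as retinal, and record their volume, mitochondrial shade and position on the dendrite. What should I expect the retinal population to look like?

A single sign will decide what gets counted, so I should ask whether anything else could carry it. If it could, I'd be describing a mixture under one name. That can happen with large size and pale mitochondria, which interneuron dendritic terminals, the F2 boutons, may share. Experience varies between labs, so an unlabeled count stays putative until it's checked for incoming synapses and interneuron parents.

In my stack, however, size and shade are only descriptions. Admission depends on tracer carried from the eye, and an F2 bouton will lack it however pale it looks. Direct labeling makes the extra screening unnecessary.

I expect a minority of all inputs, often large but ranging down to small, mostly with pale mitochondria and tending to lie on proximal dendrites. I'll count the labeled terminals and report them as retinal.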